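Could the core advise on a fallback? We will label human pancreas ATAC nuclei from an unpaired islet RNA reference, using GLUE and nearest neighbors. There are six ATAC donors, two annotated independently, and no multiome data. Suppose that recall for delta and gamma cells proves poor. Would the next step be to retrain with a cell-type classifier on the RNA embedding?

That fallback works on the reference, whereas the errors would be in the cells being matched to it. Pushing reference classes apart can leave those cells behind, probably because the space bends toward differences they don't show. You could see beautifully distinct delta and gamma RNA clusters and think the problem solved, while recovering fewer of their nuclei.

We wouldn't go there next. Such classifiers rarely improve transfer, and on average they make GLUE worse, shared types included.

Keep the integration unsupervised and let us examine the inputs, using your two annotated donors. We would remove types found in only one modality, rerun, and then match type proportions too, since islets and whole pancreas differ greatly in composition. Improvement would point to that mismatch, though these runs are only diagnostic. We would also correlate each type's expression with its ATAC gene activity over 2,000 variable genes, because types that agree poorly tend to be recalled poorly.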